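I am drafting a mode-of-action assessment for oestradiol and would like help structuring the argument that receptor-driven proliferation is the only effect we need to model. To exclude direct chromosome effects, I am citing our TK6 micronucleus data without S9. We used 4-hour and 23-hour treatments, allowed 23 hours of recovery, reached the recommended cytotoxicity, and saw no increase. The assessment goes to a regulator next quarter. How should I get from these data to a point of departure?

Your argument depends on a negative that these schedules cannot secure. Oestradiol can induce micronuclei in TK6 cells after 48 hours of contact while appearing inactive after 23. Reaching the toxicity target and allowing recovery do not close that gap, so generate the missing data first.

1. **Extend the exposure.** One day after seeding at 100,000 cells/mL, start a 48-hour treatment beside your two existing ones. Give each its own concurrent controls.
2. **Hold recovery constant.** Wash at the end of treatment, and only then add 4.5 µg/mL cytochalasin B. Collect the 4-hour, 23-hour and 48-hour cultures at 27, 46 and 71 hours from dosing. Make recorded dilutions to prevent any culture reaching one million cells/mL.
3. **Quantify toxicity.** In sister flasks without cytochalasin B, take log2 of the dilution-corrected final count divided by the initial count. Divide the treated value by the control value and multiply by 100 to obtain relative population doubling.
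4. **Set the range.** Each series should end near 50% on that measure. Begin with narrow steps up to around 75 µM for both longer treatments, as toxicity changes little on day two.
5. **Make the call.** Ideally using three independent experiments, look for a significant concentration-related rise outside historical control limits at acceptable toxicity. One positive schedule suffices. A negative requires all three to be valid and negative, and covers only conditions without metabolic activation.
6. **Examine any negative.** Measure p21 or cell cycle distribution as exposure ends. Pronounced arrest leaves the timing open to challenge, although it does not establish genotoxicity.

If the extended treatment is positive, state its duration and address chromosome damage before selecting a point of departure. Explain to the regulator that you exceeded 1.5–2 cell cycles because oestradiol slows cycling. Acknowledge that the supporting evidence is slim and the ideal duration is unknown.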